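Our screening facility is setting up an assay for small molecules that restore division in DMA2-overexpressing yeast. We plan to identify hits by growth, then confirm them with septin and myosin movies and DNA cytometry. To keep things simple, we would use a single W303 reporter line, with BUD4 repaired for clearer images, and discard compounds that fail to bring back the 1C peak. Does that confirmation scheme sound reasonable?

A DNA profile in W303 can depend on the BUD4 allele as well as the treatment. Activated Tem1 overcomes excess Dma2 for growth and septin clearance with either allele, but recovers 1C only with the native truncation. Your filter could discard compounds that act similarly. Whether chemicals share this dependence needs testing, so apply vehicle and each hit, with and without DMA2 overexpression, to matched repaired and truncated lines. Verify the block in both, then score clearance, constriction, division and growth separately for each line before rejecting anything.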